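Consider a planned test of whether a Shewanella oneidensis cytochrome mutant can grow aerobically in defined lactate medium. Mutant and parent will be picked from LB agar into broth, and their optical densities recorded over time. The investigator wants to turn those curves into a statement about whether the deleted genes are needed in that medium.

After a lag L, the growing population is approximately N(t) = N₀f exp[μ(t − L)]. Here N₀ is the viable inoculum, f is the fraction able to start in the broth, and μ is the growth rate. The question concerns μ, but a tiny N₀f or a long L also leaves the curve flat.

Starting and sustained growth really can come apart. Cta1-only Bordetella bronchiseptica can fail on transfer from blood agar to defined broth, yet grows at a nearly normal rate after passage on that medium solidified. Should the Shewanella mutant stall, my first try would be lactate agar, on the hunch that its previous plate matters too.

The equation dictates the test. To vary history, grow both strains on LB agar and on solidified lactate medium. To remove carryover, wash the cells. To control N₀, match low and high inocula across sources and verify them by colony counts. To accommodate L, follow triplicate broths for 72 hours.

Keep the added passage if only lactate-agar cells grow. If washing or extra cells suffice, revise the inoculum instead.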